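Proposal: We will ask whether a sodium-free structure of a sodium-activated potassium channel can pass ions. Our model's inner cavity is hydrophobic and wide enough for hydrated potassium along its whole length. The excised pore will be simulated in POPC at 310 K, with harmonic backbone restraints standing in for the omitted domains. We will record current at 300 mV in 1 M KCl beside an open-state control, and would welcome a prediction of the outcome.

Review: Your stand-in for the missing domains also dictates the dimensions of the passage being tested. A support added to preserve a structure suppresses its functional movements along with the unwanted ones, and the measurement can then reflect the support.

Water in a hydrophobic cavity is very sensitive to such movements. In the related BK channel, a relaxation of only about 0.2 nm brings the inner helices closer, turns oily side chains inward and removes most of the current by drying the cavity. Held at its deposited coordinates, that pore conducts like the open state. My prediction is that yours will probably conduct too, and that you could wrongly label it open. I cannot say from BK alone whether yours would dry.

Conduction under backbone restraints does not establish that a channel is open, so please amend the design. Limit restraints to about 50 ns of initial hydration. Release the whole protein for at least 200 ns without voltage, waiting for cavity water and helix spacing to settle, then collect five to ten unrestrained 1 µs replicas. Do likewise for the control. Address the truncation by confirming that the tetramer survives and that any compaction is small, reproducible and absent from the control. Compare both hydration and current, and report deposited and relaxed conformations separately.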